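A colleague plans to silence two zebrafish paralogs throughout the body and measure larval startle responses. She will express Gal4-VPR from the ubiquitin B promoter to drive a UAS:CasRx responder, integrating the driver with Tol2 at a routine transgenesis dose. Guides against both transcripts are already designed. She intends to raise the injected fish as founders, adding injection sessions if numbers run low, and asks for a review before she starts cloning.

The driver should change before anything is cloned. Gal4-VPR expressed from this promoter through Tol2 kills essentially all zebrafish embryos by day five with as little as 15 pg of plasmid, which is less than the routine 25 pg. The expressed protein causes the deaths, so extra sessions would repeat the loss without supplying founders.

The same activation domain is far better tolerated when fused to the QF DNA-binding domain, and early reporter activation is similar. She should revise the plan as follows.

First, put QF-VPR behind the ubiquitin B promoter. Place CasRx and a fluorescent reporter under QUAS, since QF does not activate UAS. The guide designs can stay.

Second, inject one-cell embryos with about 15 to 25 pg of driver plasmid and 25 pg of Tol2 transposase mRNA. She should avoid very high plasmid doses, where QF-VPR also does some harm.

Third, follow health and fluorescence through day five beside uninjected siblings. Any pilot must include transposase, because even the Gal4-VPR plasmid looks harmless without it.

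Fourth, raise plenty of healthy larvae. Most embryos tolerate QF-VPR, but finding founders still takes effort.

Fifth, measure reporter brightness and knockdown of both paralogs in every recovered line before recording behavior. A healthy ubiquitous line can be too weak for CasRx knockdown, and a normal startle response in such a line would say nothing about the genes.

If the lines fall short, her first move should be to try QF-VPR under an inducible or tissue-specific promoter. Heat-shock lines support knockdown and suit her whole-body aim. For a day-four assay, one schedule is two 1-hour shocks at 37°C on day two and two 30-minute shocks at 38°C on day three, with each day's shocks 8 hours apart.

She should go ahead with the project, using QF-VPR and QUAS responders.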